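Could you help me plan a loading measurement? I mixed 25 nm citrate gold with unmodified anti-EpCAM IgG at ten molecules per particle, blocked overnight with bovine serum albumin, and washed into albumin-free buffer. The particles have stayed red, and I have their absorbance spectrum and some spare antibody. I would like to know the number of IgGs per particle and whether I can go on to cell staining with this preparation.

Keep your preparation. Adsorbed antibody can become undetectable after overnight excess PEG-thiol and washing, where a sulfur-terminated PEG linker saves about half, although experience varies among labs. You blocked with albumin and added no thiol reagent, so ordinary adsorption is appropriate.

Check your loading by stripping an aliquot with DTT and hot SDS and running it beside IgG standards. Quantify using the light chain, which separates well from albumin. Divide moles of IgG by moles of particles from absorbance, then stain cells alongside an albumin-only gold control.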